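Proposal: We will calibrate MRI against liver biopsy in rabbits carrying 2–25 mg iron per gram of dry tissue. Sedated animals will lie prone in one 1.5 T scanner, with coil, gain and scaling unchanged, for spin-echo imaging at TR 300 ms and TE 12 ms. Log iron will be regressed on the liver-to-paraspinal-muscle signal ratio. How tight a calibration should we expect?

Review: The predictor contains a second measured quantity, with fluctuations of its own. Whatever moves a denominator alone will look like a change in the thing being studied. On western blots, the inhibitor CHIR99021 can lower the total amount of its target kinase, so the phosphorylated fraction rises with no extra phosphorylated protein.

Your denominator is muscle. Rabbits with equal iron but different muscle brightness will receive different estimates, while your constant settings leave little instrument variation to cancel. I suspect a looser calibration than the images could support.

In minipigs, this division can cost precision, particularly at short TR and below about 34 mg/g. It helps only at TR 1200 ms, and marginally. Rabbits need their own check, so compare both predictors, leaving out whole animals, and retain muscle only if it reduces error. Please make the primary analysis ln(biopsy iron) against plain mean liver signal, from about 10 × 10 mm of vessel-free tissue.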